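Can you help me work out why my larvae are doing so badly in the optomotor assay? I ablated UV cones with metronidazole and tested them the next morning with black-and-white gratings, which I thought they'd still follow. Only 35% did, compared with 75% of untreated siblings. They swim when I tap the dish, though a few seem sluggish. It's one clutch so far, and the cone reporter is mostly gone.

I suspect lingering metronidazole effects, given the sluggishness. The optomotor response relies mainly on red and green cones, and a tap response doesn't establish normal sustained swimming.

Rinse the larvae well and retest after 48 to 72 hours of washout, rechecking the reporter because UV cones regenerate. With your next clutch, include nitroreductase-negative siblings given the same metronidazole, plus vehicle controls, and score spontaneous swimming and swim bladder inflation.

If the treated negatives also fail, it's the drug, so shorten exposure or try 5 mM if you used the usual 10 mM. If only ablated larvae fail despite swimming normally, stain with zpr-1 for damage to red and green cones. The optokinetic response is a useful fallback because it tests vision without requiring swimming.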